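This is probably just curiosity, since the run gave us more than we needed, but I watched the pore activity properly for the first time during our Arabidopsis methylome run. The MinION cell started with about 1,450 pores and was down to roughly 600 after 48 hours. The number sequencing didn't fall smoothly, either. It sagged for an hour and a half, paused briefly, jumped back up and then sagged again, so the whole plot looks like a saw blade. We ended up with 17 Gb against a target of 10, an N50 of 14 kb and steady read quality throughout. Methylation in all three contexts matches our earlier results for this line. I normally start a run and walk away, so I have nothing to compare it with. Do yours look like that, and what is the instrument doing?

Yes, that is what a healthy MinION run looks like. The saw blade comes from the pore scan, also called a mux scan, which MinKNOW runs every 90 minutes by default.

The flow cell has 2,048 wells but only 512 recording channels, so each channel can listen to just one of its four wells at a time. That is also why the number sequencing never approaches your 1,450 pores. Each tooth has three parts:

1. During the sag, some of the selected pores become blocked or stop working. The instrument clears many blockages by briefly reversing the voltage, but channels that don't recover sit idle.

2. At the pause, sequencing stops for a few minutes while MinKNOW tests the wells to see which have usable pores.

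3. The jump comes when each channel restarts on a good well, if it has one, bringing rested or recovered pores into use.

The peaks get lower because some pores are lost permanently and fewer channels have a spare. Having about 600 left after 48 hours is good going, and with 17 Gb, steady quality and matching methylation, you have no reason to change anything.

For comparison with future runs, save this run's report and glance at the display during the first hour before walking away. Many pores sitting available but empty usually means too little adapted library, while a rapid build-up of unavailable pores suggests blocking, which a nuclease wash and reload can often reverse.

You could also get more out of this cell. If you still have it, use the Flow Cell Wash Kit, add storage buffer, keep it at 2 to 8 °C and check the pore count before reuse. It should suit a smaller job, ideally barcoded so that you can exclude carried-over reads. Next time, stopping a little past your 10 Gb target would leave even more pores for a second library.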